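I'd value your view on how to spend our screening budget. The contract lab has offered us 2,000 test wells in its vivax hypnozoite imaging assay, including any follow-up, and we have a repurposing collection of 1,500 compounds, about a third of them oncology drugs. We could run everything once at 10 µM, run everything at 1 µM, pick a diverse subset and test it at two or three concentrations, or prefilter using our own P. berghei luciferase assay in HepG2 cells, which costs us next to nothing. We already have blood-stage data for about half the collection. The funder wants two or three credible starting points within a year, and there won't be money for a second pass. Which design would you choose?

I'd screen about 1,200 compounds once, mostly at 10 µM, and keep the remaining wells for controls and confirmation. Running all 1,500 leaves too little to make the hits credible, 1 µM throughout misses modest activity, and multiple doses sacrifice too much coverage.

1. Use your HepG2 assay to flag toxicity at 1 and 10 µM, as a rough guide only. Don't require P. berghei or blood-stage activity, since neither model has hypnozoites.
2. Drop about 300 frank cytotoxics, redundant analogues and undevelopable drugs. Keep the better-tolerated oncology compounds, using 1 µM where 10 is toxic, and remember that dividing HepG2 cells overstate antiproliferative toxicity.
3. Allow 1,200 wells for the screen and 200 for controls, dosing established hypnozoites in radical cure mode.
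4. Spend 200 wells retesting up to 50 compounds at two concentrations in duplicate. Take nontoxic hits first, then near misses and the most developable compounds that lost 20% or more of host nuclei, whatever their parasite counts. Damaged hepatocytes may fail to clear dead parasites, hiding activity, so retest that last group at tenfold and hundredfold lower doses. Expect most to be simply toxic.
5. Use the last 400 for eight-point duplicate curves on about ten compounds, from fresh powder, against two parasite isolates, with controls. Require inhibition at doses without nuclei loss.

Before signing, ask whether controls count against your allowance, and put any freed wells into more compounds. Get hepatocyte counts, schizont counts and images included, and book follow-up dates now, because isolate supply can eat your year.

Tell the funder that two or three starting points is optimistic. If hits are scarce, spend the spare wells on analogues of the best one.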